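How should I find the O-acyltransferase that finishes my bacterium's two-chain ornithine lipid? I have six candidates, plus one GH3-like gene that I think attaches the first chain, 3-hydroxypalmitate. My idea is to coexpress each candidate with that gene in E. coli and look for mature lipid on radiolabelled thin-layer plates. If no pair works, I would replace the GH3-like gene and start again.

Establish the first reaction before testing partners, or all six pairs could fail for the same hidden reason. OlsH, a GH3-like enzyme that performs this step, works in supplemented lysate yet can leave no detectable product in living E. coli. The cellular evidence is slim, and your homologue may differ, so check it directly.

Incubate its lysate for 30 minutes at 30 °C with detergent-dispersed fatty acid, 35 µM [¹⁴C]ornithine, 4 mM ATP and 2 mM MgCl₂. Use palmitate in one tube and 3-hydroxypalmitate in another, each with an empty-vector counterpart. Extract and chromatograph. The hydroxy acid gives OlsH a far weaker signal, so a faint lane there is no reason to replace your gene if palmitate works.

For the partner search you must use 3-hydroxypalmitate, however bright the palmitate spot, because the second chain attaches to the hydroxyl. Once you can detect that intermediate, run the first reaction, add one candidate's lysate and incubate for another 30 minutes. Pursue the partner that gives mature lipid absent from an empty-vector addition, and confirm the product by LC-MS.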